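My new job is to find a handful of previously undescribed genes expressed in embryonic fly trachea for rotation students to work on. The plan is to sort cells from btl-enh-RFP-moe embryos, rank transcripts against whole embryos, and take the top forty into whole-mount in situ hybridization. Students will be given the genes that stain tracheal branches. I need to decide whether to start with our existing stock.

I remember that this sort gives only about a doubling of trachealess and carries RNA from tissues beyond trachea and midline. That misleads anyone who calls the whole profile tracheal, and for that purpose I would need a marker-tested pilot. Here, however, the ranking only chooses my probes. A gene counts as tracheal when I see it stained in the branches, so leads from elsewhere drop out however they reached the list. They will cost me only some probes. I will sort the existing stock and move on to the in situs.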